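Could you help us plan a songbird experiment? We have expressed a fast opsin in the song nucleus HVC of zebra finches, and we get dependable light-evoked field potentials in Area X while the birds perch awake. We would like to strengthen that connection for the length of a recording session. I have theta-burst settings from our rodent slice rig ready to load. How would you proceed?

Treat those settings as one candidate, because slice protocols can succeed or do nothing in awake animals. In the mouse orbitofrontal projection to dorsomedial striatum, theta-burst and 5 Hz leave responses about where controls are, while several minutes at 60 Hz reduce them substantially. That picture is provisional and other labs' experience is uneven, so your finches need their own test. Try all three, opsin permitting, with half-hour recordings on either side. Compute each bird's percentage change, subtract the mean change in birds given just test pulses, and proceed only if something reliably strengthens responses.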